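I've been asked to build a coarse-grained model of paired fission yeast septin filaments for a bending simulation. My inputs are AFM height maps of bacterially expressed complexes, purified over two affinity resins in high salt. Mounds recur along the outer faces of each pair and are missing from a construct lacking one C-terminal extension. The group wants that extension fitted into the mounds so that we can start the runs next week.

Every run will depend on what I put in those mounds, and I don't know that they are protein. Septins bind membranes and can apparently bring E. coli lipid through purification, since salt leaves hydrophobic binding intact. Lipid on the extension would be periodic and absent from the truncation too. I could end up inflating a domain to fill its cargo's outline.

Today I can compare mound volumes, allowing for tip broadening, with 1.2 nm³ times the extension's mass in kDa. I can also search successive frames for fusion or spreading into 4–5 nm patches.

Images only suggest lipid, though, so the deciding request goes to the bench. I want chloroform–methanol extracts of each construct and plain buffer analyzed for phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and detergent, with a spike to demonstrate recovery. A positive result means washing immobilized protein with CHAPS, removing it, confirming intact complexes and collecting new maps, with lipid added back as a control.

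I'll fit the existing mounds only if sensitive assays are negative and their volumes are constant and domain-sized.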